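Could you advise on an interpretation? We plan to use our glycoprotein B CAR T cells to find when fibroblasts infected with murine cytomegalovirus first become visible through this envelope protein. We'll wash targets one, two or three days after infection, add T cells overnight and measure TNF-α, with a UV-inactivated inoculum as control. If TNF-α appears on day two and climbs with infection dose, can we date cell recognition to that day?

Your inference gives one ingredient credit for the activity of a mixture, and that flatters it whenever another ingredient is active too. Acidified methanol extracts of apple flesh made for their polyphenols, for example, also contain a protein that inhibits the enzyme being assayed, so the polyphenols can be credited with its work.

Your wells will contain fibroblasts and their progeny virions, and virions alone can trigger a glycoprotein B CAR. Neither washing nor the UV control covers particles released during coculture. Day two might thus mark virus release, and you could be declaring cells visible while few display enough antigen.

That result would show a response to antigen on cells, virions or both. To go further, set up target-free wells of 50,000 T cells with purified virions, at zero and 0.5–8 infectious units per cell, for 24 hours, alongside irrelevant-CAR controls. Measure supernatant virus by qPCR and compare wells at matched genome counts. Similar TNF-α would mean that virions could explain your signal. Date cell recognition by staining unpermeabilised fibroblasts each day and testing for lysis above that seen with non-transduced T cells.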